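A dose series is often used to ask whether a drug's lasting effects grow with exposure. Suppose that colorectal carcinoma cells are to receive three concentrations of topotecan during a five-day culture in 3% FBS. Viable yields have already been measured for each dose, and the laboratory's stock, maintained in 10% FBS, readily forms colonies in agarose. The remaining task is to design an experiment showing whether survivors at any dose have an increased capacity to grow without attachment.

This design requires two parental references, one cultured in the treatment serum and one in full serum. The first isolates the effect of topotecan, and the second shows what the line could do to begin with. They can differ greatly, because five days in 3% FBS may leave viable cells forming almost no colonies even after transfer to agarose with 10%. Against the low-serum reference alone, ordinary growth can look like a new trait. Against the stock alone, a real response can disappear.

Begin by embedding untreated cells after five days at each serum concentration. This pilot guides cell density and imaging, and it tests whether the concern applies. Support for the effect is narrow and its mechanism is unknown, so a line that performs equally after both precultures needs only the serum-matched vehicle.

For a sensitive line, run vehicle and all three doses in both 3% and 10% FBS. If material is scarce, retain at least the untreated 10% culture beside the complete 3% series. Control serum exposure from the moment of seeding, since even attachment or recovery in full serum might shift the baseline.

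Harvest every culture in the same way into 10% FBS, without excluding enlarged or granular survivors, and take three viable counts. For a 96-well plate, cast 50 µL bases of 1% agarose and add 100 µL of 0.35% low-melting agarose carrying 5,000 viable cells. Both layers contain 10% FBS, and each condition occupies three wells.

After 10 to 20 days, inspect the untreated cells from full serum first. Their growth validates the assay even if the low-serum vehicle wells are bare. If both are bare, investigate cell viability, gel preparation, and the competence of the stock.

Finally, calculate efficiency as colonies divided by viable cells plated. For each dose, subtract the efficiency of the vehicle at the same serum level, since ratios become unreliable near zero. Increases in both series support a general gain. When survivors surpass only the 3% vehicle, report the increase as conditional on low-serum culture, because topotecan may have maintained or restored an existing capacity.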